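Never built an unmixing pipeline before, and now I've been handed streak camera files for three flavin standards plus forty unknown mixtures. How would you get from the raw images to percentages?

I'd fit each unknown as a weighted sum of the three standard images using non-negative least squares. You don't need a neural network or fitted lifetimes to start.

First confirm that all files share the same sweep range, wavelength window, gain and buffer. Load the raw counts with their axis calibrations, subtract the dark image, and apply shading and curvature corrections unless the software already has. Scale for exposure and laser power, align time zero, crop out laser scatter, and bin until the bright region has around 100 counts per bin.

Flatten each image into a vector and solve with scipy.optimize.nnls, including a buffer blank as a fourth component if you have one. Divide each standard by its concentration beforehand so the coefficients are concentrations, then express the three as percentages of their sum. Without those concentrations, you can only report signal fractions, which matters because FAD is roughly eight times dimmer than FMN.

Compare the standards early. Riboflavin and FMN have almost identical spectra and lifetimes near 5 ns, so if you have both, you may need to report their sum or separate them by HPLC.

Finally, inspect the residual images, where structure suggests misalignment or a missing component, and test about five known mixtures. If you can't measure more, noisy synthetic mixtures give a best-case error estimate, but miss small spectral mismatches that the fit can misread as composition. If known mixtures come out biased and the lifetimes differ, try a network trained on summed standards, dropping dim wavelengths and scaling each remaining decay to equal height after summing. Process real images identically and check whether recovery improves.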